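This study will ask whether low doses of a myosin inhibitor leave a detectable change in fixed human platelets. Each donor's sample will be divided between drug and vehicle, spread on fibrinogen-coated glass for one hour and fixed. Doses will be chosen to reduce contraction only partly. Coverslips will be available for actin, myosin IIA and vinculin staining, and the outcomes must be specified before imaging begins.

Primary outcomes will describe molecular packing, because mild inhibition loosens adhesions and bundles while barely altering their outlines. STED will provide background-subtracted integrated phalloidin intensity across each bundle divided by its width, and median myosin IIA cluster intensity. Vinculin STORM with DBSCAN clustering will provide nanocluster area and localisations per cluster area. We expect less actin signal per width, dimmer myosin and larger, sparser vinculin clusters. Adhesion length will be a control. Identically stained and imaged conditions will be compared within donors. Because supporting evidence is limited, a pilot will include micropost force measurements.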